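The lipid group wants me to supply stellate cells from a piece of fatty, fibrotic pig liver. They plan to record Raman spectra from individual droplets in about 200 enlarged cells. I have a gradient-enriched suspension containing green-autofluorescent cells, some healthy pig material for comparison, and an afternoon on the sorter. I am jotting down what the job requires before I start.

What they need is separate droplets, and green signal alone won't guarantee that. In mouse preparations, the green cells with the most side scatter are largely opaque after sorting and glow all over. Chasing granularity could waste my afternoon, so I'll aim for the medium band and put a lid on the gate. I have no evidence for pigs, which makes a microscope check essential.

After removing debris and doublets, I'll set green above the healthy and dim cells. Side scatter goes on a linear axis so I can tell medium from high, preferably off the 561 nm laser to avoid fluorescence excited at 488 nm. I'll sample both bands and count 100–200 cells each, using phase contrast and fluorescence to see how many glow only within droplets. The lid goes where opaque cells start winning.

Events needed are at least 200 divided by the product of intact fraction and recovery. Provisionally assuming half intact, I'll allow 400–600 plus losses. The group should choose intact cells by eye and record spectra today.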